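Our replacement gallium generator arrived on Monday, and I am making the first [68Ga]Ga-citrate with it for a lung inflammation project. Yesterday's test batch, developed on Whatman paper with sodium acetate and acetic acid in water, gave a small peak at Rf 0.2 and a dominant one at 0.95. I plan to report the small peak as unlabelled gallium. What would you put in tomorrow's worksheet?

That small peak may hold only part of your unlabelled gallium, because in aqueous acetate the remainder can travel up paper to 0.95 and masquerade as product. To avoid overstating purity, use iTLC-SG with that buffer tomorrow. Begin with eluate alone, since results elsewhere are mixed, and proceed only if it all remains around 0.1. Next, run the batch and express the product peak, around 0.9, as a percentage of the whole strip, allowing for background and decay. Finish with a separate iTLC-SG strip in acid-citrate-dextrose, reading activity retained at the origin as colloid.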